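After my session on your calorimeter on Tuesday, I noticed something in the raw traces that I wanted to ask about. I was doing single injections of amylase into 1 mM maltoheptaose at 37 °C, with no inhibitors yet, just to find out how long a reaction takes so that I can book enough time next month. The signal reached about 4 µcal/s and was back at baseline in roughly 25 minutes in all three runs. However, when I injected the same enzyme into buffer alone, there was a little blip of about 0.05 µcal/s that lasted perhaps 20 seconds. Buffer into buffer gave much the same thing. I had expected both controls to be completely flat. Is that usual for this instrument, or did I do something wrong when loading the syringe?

That is normal, and nothing suggests you loaded the syringe incorrectly. Every injection produces a little heat from pushing liquid into the cell and from any slight temperature difference between the two. Because buffer into buffer gave the same blip, your enzyme is adding no appreciable heat of dilution or buffer mismatch.

It is also negligible. A blip of 0.05 µcal/s for 20 seconds amounts to 1 µcal at most, and its height is only about 1% of your reaction signal. Subtract the enzyme-into-buffer control if you like, and leave the first minute or so out of kinetic fits, since mixing and instrument response affect that part anyway.

For next month, allow about an hour per uninhibited run, including equilibration, a stretch of final baseline and cleaning. Inhibited reactions will take longer: halving the rate roughly doubles your 25 minutes, so budget about 90 minutes for those, plus an uninhibited reference each day. Match any inhibitor solvent between syringe and cell, as DMSO mismatch gives much larger injection heats, and clean thoroughly between runs, because leftover amylase will start digesting the next substrate load before you inject.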